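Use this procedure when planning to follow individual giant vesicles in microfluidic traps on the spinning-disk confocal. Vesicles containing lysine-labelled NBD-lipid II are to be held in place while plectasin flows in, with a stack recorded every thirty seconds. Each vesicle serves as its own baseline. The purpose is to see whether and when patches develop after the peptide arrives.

The dye's attachment to lysine is the detail to change. Plectasin clusters do not show with that probe, even though binding does not need the side chain. Trapping vesicles and imaging faster leave the probe's failure untouched.

1. Commission lipid II bearing NBD at the far end of its isoprenyl tail before booking the chip. Clusters are visible with this version, but it takes a custom synthesis.
2. Load DOPC vesicles made with 0.4 mol% tail probe, and record baseline stacks so that existing bright spots are not counted later.
3. Perfuse 1 µM plectasin and note when it reaches the traps, since onset is measured from arrival.
4. Run a buffer-only channel on the same schedule to reveal changes caused by flow or illumination.
5. Check assembly off the chip by atomic force microscopy, using bilayers with 1% native lipid II and bilayers without it. The movies follow a lipid analogue, so evidence about the peptide must come from elsewhere.
6. Report onset times as those of the tail probe, and attribute the patches to plectasin assembly once the dye-free check agrees.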